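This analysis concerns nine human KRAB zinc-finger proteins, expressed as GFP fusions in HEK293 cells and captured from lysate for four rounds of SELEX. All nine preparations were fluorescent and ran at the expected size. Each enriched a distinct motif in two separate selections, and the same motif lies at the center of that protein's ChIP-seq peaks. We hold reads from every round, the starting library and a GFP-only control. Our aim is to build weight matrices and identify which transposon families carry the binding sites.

**Suitability of the input.** Protein source is a concern when zinc-finger selections have yet to be run or have come back empty. Lysate preparations frequently express well without yielding a motif, which makes wheat germ extract the better starting material. Here, however, every protein has already produced a replicated motif supported by an independent assay. Source chiefly influences whether a motif emerges and has little apparent effect on the preference recovered. We will therefore analyze the existing data without remaking any protein.

**Procedure.**

1. We will remove adapters and low-quality reads, then calculate k-mer enrichment against the starting library.
2. We will exclude signals shared with the GFP-only control.
3. We will fit matrices on one replicate and evaluate them on the other, retaining reproducible secondary motifs because different groups of fingers can recognize different sites.
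4. We will scan annotated transposons and compare each family's match frequency with composition-matched background, controlling the false discovery rate.
5. We will report enriched families together with their overlap with ChIP-seq peaks.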